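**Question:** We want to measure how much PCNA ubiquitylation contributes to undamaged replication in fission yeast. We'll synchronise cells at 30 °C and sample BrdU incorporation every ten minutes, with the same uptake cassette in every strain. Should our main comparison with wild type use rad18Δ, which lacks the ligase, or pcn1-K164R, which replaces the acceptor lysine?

**Best answer:** Unequal labelling is the usual worry, but your shared cassette should cover that.

What matters is that one option rebuilds the working protein. Functions share parts, so removing one can injure another, and the first gets all the blame. Certain ion-channel mutations abolish an effect of the drug amiloride, yet also change drug-free behaviour, so they may damage gating rather than drug binding.

K164R probably weakens PCNA itself, which would inflate your estimate. It can slow bulk replication where rad18Δ barely does, and lower DNA-bound Polε where neither rad18Δ nor loss of the SUMO ligase Pli1 does.

Choose rad18Δ, and look for subtler defects: lagging late regions, less loaded PCNA and more single-stranded gaps. Labs disagree, so check K164R and the double mutant alongside it. Credit ubiquitylation only where both singles share a defect and the double is no worse.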